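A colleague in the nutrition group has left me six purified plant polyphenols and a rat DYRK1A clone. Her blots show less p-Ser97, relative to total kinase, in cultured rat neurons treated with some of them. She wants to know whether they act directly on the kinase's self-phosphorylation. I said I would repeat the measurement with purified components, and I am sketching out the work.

Ordinarily I would erase the phosphate with lambda phosphatase and watch ATP put it back, but Ser97 is phosphorylated only while DYRK1A folds. Even my vehicle lane would be empty. Simply chilling the wild-type culture won't rescue this, as the serine apparently depends on an activation-loop tyrosine being phosphorylated beforehand.

What I need is Y319E or Y319D, expressed in E. coli at 6 °C. The charge mimics the tyrosine step, and the temperature saves the serine step for my tube. I'll align the rat clone carefully, because putting that charge on Tyr321 would give me aggregates.

I'll induce from a cold-shock vector with 1 mM IPTG for 24 hours and purify onto beads in the cold room. I can't assume this clone behaves, so I'll first check that ATP increases p-Ser97 on the mutant and not on wild type.

Each polyphenol then gets 30 minutes with 0.5 pmol kinase at 37 °C, 30 more with 0.1 mg/ml BSA, and two hours with 100 µM ATP. A smaller gain than vehicle would support direct action. As the mimic is probably imperfect, I'll follow up by translating wild type with the compound already present.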